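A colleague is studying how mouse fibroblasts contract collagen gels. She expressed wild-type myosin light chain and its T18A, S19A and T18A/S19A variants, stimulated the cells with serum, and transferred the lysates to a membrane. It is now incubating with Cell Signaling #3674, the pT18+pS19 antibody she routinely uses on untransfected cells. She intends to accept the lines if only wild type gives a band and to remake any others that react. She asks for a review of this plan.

Keep the S19A line even if it reacts. On blots, #3674 also binds S19A carrying phosphate at T18 alone, so expect wild-type and S19A bands, with T18A and T18A/S19A blank. The antibody can appear strictly di-phospho-specific in native lysates and immunofluorescence, which is why every mutant and assay needs its own validation. Rerun the lysates on Phos-tag gels, probe for total light chain and with #3674, and confirm that the S19A signal occupies the one-phosphate position. This behavior is known from porcine endothelium, and the band could be faint or absent in serum-treated fibroblasts.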